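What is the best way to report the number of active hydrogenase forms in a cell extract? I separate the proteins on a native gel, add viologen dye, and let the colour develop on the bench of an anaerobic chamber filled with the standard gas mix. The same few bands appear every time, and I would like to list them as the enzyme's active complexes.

Best answer: Bands arise where an enzyme oxidizes dissolved hydrogen and reduces the dye. A chamber's few percent H2 supplies roughly thirtyfold less than pure gas, which can leave even a major complex reproducibly invisible. For your list, seal the gel with anoxic buffer and 1 mM benzyl viologen, flush with 100% H2 at a safely vented station, and keep it under that gas until no new bands appear. Evidence comes from only one enzyme, so check yours against a duplicate in chamber gas, matching load, dye and time.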